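When does a label stop telling you what you're looking at? In blood, discarding cells that carry the protein CD14 is a handy way to remove monocytes. In liver, some real T cells carry it too, probably acquired from other cells, and you throw them away under the wrong name.

Or take MPP8, a protein used to track the gene-silencing complex HUSH along chromosomes. It also settles there without the complex, so you can see a gain where HUSH has been lost. Each label reaches beyond its supposed target.

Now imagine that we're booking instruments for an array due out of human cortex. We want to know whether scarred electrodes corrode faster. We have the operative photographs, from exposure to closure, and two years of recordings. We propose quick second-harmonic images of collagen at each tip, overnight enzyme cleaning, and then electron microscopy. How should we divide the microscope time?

Here too a lone signal assigns identity, so it will sweep in whatever shares it. Read collagen for CD14, and normal pia for those T cells. Pia can be stripped off with the array and end up over the tips. We'd call unscarred electrodes scarred, blur any link with corrosion, and then digest the evidence.

So book a long session before cleaning, and tile the entire array in depth. You need continuous vessel paths, seen from the tips. Mirror them onto the photograph of the unimplanted cortex, where a match points to native pia. Next, open those channels' recordings. Big spikes right to the end argue that the tips did penetrate and the membrane arrived later. Take that tissue out of the scar category, and only then start the enzyme.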